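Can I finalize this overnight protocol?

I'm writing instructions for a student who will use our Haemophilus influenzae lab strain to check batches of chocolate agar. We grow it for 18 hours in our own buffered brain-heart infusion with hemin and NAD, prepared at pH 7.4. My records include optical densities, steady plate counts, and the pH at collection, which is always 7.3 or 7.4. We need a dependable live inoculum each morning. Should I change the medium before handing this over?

You can keep your medium. The thing to watch for with an 18-hour Haemophilus culture is acid building up during growth. In ordinary supplemented broth, a near-neutral start can leave only about a quarter of the live cells obtainable from a start at pH 9.0. If your cultures were turning acidic, I would suggest trying 7.5, 8.5 and 9.0 and choosing by the morning's colony counts.

However, yours finish at 7.3 or 7.4. The buffer is evidently coping with whatever acid the cells make, so the reason for adding extra alkali is missing. Your steady counts also show that you already have the dependable inoculum you want.

Write down the exact buffer recipe, inoculum, atmosphere and collection time. Have the student add fresh supplements, start at 7.4, and plate dilutions at 18 hours. Multiplying the colonies by the dilution factor and dividing by the milliliters plated gives CFU/ml. Keep the final pH on the record sheet as well, so that you will notice if a new strain or broth lot behaves differently.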